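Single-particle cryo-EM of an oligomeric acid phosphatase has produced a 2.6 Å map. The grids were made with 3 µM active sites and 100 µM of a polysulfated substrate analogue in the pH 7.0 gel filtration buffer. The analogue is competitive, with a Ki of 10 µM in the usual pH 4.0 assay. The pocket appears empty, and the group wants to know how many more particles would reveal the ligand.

A reconstruction averages particles, so ligand density scales with the fraction bound before freezing. From Ki = [E][L]/[EL], that fraction is f = [L]/([L] + Ki).

The assay value predicts about 90%. However, binding that requires proton uptake weakens as pH rises, and a charged analogue can lose a hundredfold over a few units. If Ki were 1 mM in the grid buffer, f would be about 9%. More particles would mainly sharpen an empty pocket.

The quantity to improve is therefore [L]/Ki:

1. Measure IC50 at fixed substrate concentration from pH 7.0 to about 3.0. Convert each value with Ki = IC50/(1 + [S]/Km), using the Km for that pH.
2. Exchange the protein into the most inhibitory pH at which the oligomer remains intact.
3. Raise the ligand toward its solubility limit, and buffer as strongly as image contrast permits. Verify the pH after mixing and maintain these conditions through vitrification.

Practical support for this remedy is slim and comes from crystallography, so confirm the pH dependence in step 1 before booking the microscope.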